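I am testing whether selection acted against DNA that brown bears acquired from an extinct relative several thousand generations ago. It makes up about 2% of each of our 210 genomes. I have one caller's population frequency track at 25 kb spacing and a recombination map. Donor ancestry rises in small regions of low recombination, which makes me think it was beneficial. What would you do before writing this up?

Rebuild the track with several callers, using mean posteriors and multiple cutoffs, and compare the versions scale by scale. On a shared grid, take maximal overlap Haar wavelet coefficients and correlate them between maps, then with recombination, jackknifing over chromosomes.

With ancestry this old and scarce, expect poor agreement below a megabase and good agreement only beyond several. Low recombination leaves longer, more detectable tracts, which could create your negative correlation without any benefit. That explanation is likely but unproven, so claim selection only where the maps agree and the sign survives every version.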